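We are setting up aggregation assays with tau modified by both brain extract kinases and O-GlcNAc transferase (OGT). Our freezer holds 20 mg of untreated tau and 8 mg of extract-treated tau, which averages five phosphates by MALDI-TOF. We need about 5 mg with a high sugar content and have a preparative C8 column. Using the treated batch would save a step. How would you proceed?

Even a handful of phosphates per tau molecule is enough to erase detectable O-GlcNAc enrichment on C8. The sugar shifts retention only slightly, and the spread of phosphoforms probably swamps that shift. Your treated batch would therefore stay at whatever occupancy OGT delivered, and even heavy phosphorylation improves that only about 1.4-fold.

Use the untreated 20 mg. Give it three days at 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc, at pH 7.6 and 31°C. Heat, clarify and cut the C8 peak into narrow fractions. Their mass gains over untreated tau, divided by 203 Da, tell you which are rich in sugar. Save those, free the others of solvent and acid, and put them through OGT and C8 once more. Together the enriched pools should hold about a third of your input.

Now desalt and add the extract with Mg-ATP, including 10 µM PUGNAc to stop its O-GlcNAcase from removing the sugar. Overall phosphorylation should change little, though sites near a sugar may fall. Check the phosphate count against unglycosylated tau treated alongside.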